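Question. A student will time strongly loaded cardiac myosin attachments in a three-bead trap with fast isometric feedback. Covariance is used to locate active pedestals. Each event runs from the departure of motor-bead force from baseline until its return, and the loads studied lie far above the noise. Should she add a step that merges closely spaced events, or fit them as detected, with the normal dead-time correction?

Model answer. Dwell times are vulnerable whenever the signal defining them can reset in the middle of an event. Covariance can do so under feedback, shortening apparent attachments. The repair is to close gaps of less than two covariance windows in which motor-bead force has not returned to baseline.

For that error to arise, though, covariance must set the event boundaries. Here it only tells the student where to record. A covariance spike with load maintained ends nothing, and every gap in her list already contains a return to baseline. None could qualify for the repair, while merging on closeness alone would fuse separate attachments.

She should fit the events as detected, allowing for her detector's dead time.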